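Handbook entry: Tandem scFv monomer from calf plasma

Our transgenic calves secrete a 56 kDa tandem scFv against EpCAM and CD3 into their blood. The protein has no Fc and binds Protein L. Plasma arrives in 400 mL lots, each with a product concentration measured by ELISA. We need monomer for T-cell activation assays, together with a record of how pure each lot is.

Protein L and size exclusion alone can leave bovine proteins behind, although charts list cattle immunoglobulins as nonbinders. Look for IgG, albumin–product complexes and a kappa species near 50 kDa. Steps 3 and 6 matter most.

1. Precipitate at 50% ammonium sulfate saturation and redissolve in PBS. This keeps most product and discards most albumin. At 30%, expect to lose over half the product.
2. Bind to Protein L, wash and elute with acid. Neutralize promptly to limit damage, then exchange into PBS at pH 7.2.
3. Apply the eluate to Protein G and **collect the flow-through**. IgG binds while the Fc-free product passes, which you should first confirm on an aliquot. Protein A removes bovine IgG less well and can retain VH3 fragments. Do not count on albumin removal, because recombinant Protein G usually lacks that binding domain.
4. Measure IgG by ELISA to verify the step. Removal equals 1 − (IgG mass after / IgG mass before). Record product recovery too.
5. Run Superdex 200 to separate aggregates, dimer and monomer. Albumin complexes mostly emerge early, but the kappa species travels with monomer.
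6. Silver-stain about 500 ng of each fraction on an 8% nonreducing gel, because even a symmetrical peak can contain both 50 and 56 kDa proteins. Compare reduced samples, in which disulfide-linked kappa dimers should drop to about 25 kDa while product stays near 56 kDa. Identify product and albumin by blot or ELISA, since nonreduced albumin runs nearby.
7. Pool the cleanest monomer fractions. Exclude the dimer shoulder, which carries more albumin.

If kappa remains, test for assay interference with antigen-negative target cells. Low-salt running buffer is an unproven remedy. Experience with this procedure is limited to one construct, so verify yields and purity for ours.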